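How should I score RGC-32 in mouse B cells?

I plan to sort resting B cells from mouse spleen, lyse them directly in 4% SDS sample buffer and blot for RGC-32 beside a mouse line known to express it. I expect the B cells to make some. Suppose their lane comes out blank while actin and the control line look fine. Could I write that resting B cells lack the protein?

Most people would try a longer exposure and then call the lane negative. That leaves the buffer untested. In human EBV-positive B cell lines, plain 4% SDS buffer can miss RGC-32 that shows up once 300 mM NaCl is included. Whether mouse spleen cells benefit is not established, but finding out is cheap.

If your lane is blank, prepare two equal pellets of your B cells and two of the control line. Lyse one of each pair in your usual buffer and the other in that buffer containing 300 mM NaCl, keeping all other handling the same. Load equal cell equivalents on a single gel and compare unsaturated exposures. Keep the actin control, though even actin bands cannot show that you recovered all the RGC-32.

If salt repeatedly brings up a band, check that knockdown reduces it, since faint bands can be cross-reactions, and then use salt for every sample. If the control line works and both B cell lanes stay empty, keep your usual buffer and write that RGC-32 was undetectable under those conditions.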